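When does a handle become part of the experiment? The enzyme ProcM forms rings in peptides, but can fail on one carrying a FLAG detection tag, possibly owing to its concentrated charge. The enzyme looks useless until FLAG is replaced with the less charged HA tag.

A handle can also confer success. In bacteria, a short protein segment can reach the cell poles when joined to mCherry, yet scarcely do so with a strictly monomeric fluorescent protein. Probably mCherry holds copies together. An inactivating mutation proves only that the segment is necessary.

Either outcome belongs to the whole construct, and changing the handle reveals this.

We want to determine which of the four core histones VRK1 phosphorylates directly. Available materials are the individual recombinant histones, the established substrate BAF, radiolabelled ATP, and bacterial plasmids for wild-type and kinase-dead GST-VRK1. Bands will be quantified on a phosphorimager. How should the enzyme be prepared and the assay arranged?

Both plasmids attach the same large handle, which may reshape the enzyme's dealings with some partners and not others. As with mCherry, the danger here is false success, and the dead kinase, like the mutated segment, would show only necessity. H3 could enter our substrate list on the strength of the tag. We cannot assume that pairing is responsible, since altered conformation or an accompanying contaminant might also explain it.

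GST-VRK1 can consistently radiolabel H3 although untagged enzyme does not, with no difference on the established substrate. Positive controls and other GST-based reports therefore offer no protection.

1. Split one preparation into cleaved and mock-treated halves. Remove free GST and protease, and confirm cleavage and integrity on a stained gel.
2. Prepare a His-tagged version as well.
3. Test every form on the histones and BAF, with matched molarity, time and exposure, in the linear range.
4. Express each background-corrected histone signal relative to BAF. If cleavage abolishes both, suspect damaged enzyme.
5. List only histones whose ratio holds across forms and which the dead mutant leaves unlabelled.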